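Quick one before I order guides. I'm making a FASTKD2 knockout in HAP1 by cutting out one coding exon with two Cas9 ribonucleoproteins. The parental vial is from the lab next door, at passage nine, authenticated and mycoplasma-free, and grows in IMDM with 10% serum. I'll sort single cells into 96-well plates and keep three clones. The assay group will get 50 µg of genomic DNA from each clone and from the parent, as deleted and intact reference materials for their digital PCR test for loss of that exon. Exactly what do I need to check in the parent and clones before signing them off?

What leaves my hands is genomic DNA, so I need to think about what could change the count of this exon in a digital PCR. Residual protein, exon skipping and mitochondrial function cannot, which makes a western blot or respiration assay beside the point. The parent is already authenticated, clean and at low passage.

HAP1 cells readily become diploid, and I wonder whether that calls for a ploidy check. Doubling the whole genome doubles target and reference together, leaving both their ratio and the copies per microgram unchanged. It matters only if a cell was diploid when edited and kept one intact allele, and a direct test for the exon catches that. FASTKD2 is on chromosome 2, outside the duplicated chromosome 15 segment, so its starting dosage is unremarkable.

Would a short PCR product across the cuts be enough? It proves that a deleted allele exists, but it amplifies preferentially and could hide an intact or inverted allele, or a mixed clone. The excised piece could also have reinserted elsewhere. Primers wholly inside the exon reveal all of these, with parental DNA showing that the reaction works and the junction product showing that each clone's DNA amplifies.

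Off-target indels are very unlikely to land in the assay's short reference amplicon, so I gain little from searching for them. The 50 µg simply requires enough expansion and a measurement specific for double-stranded DNA.

I would order the guides and sign off on the final DNA preparations. The parent must give the expected sequence across the exon and cut sites, plus an exon-internal PCR product. Each clone must give a clean, sequenced deletion junction and no internal product. Each tube must contain 50 µg by fluorometry. I am confident that is sufficient for these reference materials.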